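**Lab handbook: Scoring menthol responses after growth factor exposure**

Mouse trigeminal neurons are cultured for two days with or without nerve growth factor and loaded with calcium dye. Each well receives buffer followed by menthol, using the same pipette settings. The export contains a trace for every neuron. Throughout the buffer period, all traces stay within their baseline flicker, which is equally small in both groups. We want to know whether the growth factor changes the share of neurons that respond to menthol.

A buffer-based threshold becomes misleading when pretreatment makes cells react to the liquid addition itself. Real signals then enter the negative control, lift the threshold, and conceal agonist responders, which calls for a fixed upper limit on the threshold. Here, neither group leaves baseline during buffer addition. The control measures noise alone, so use the ordinary calculation.

1. **Measure both additions alike.** For every neuron, subtract the immediately preceding baseline from the smoothed peak to obtain ΔF. Use equal windows for buffer and menthol, because a longer window gives noise more chances to produce a high peak.

2. **Calculate a threshold for each well.** Take the mean buffer ΔF of all its neurons and add three standard deviations. Working well by well accommodates small differences in dye loading and background. No upper limit is needed for these recordings.

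3. **Score the menthol responses.** Call a neuron positive when its menthol ΔF exceeds its well's threshold. Because that threshold reflects only baseline fluctuation, clear responses will pass it comfortably.

4. **Convert counts to percentages.** Divide the positives by the number of neurons analyzed in that well. Apply identical inclusion rules to both groups so that the denominators mean the same thing.

5. **Compare the conditions across independent cultures.** Display the well percentages and account for culture preparation in the statistical test. Neurons sharing a well also share their handling, so they are not independent replicates.

6. **File the buffer traces with the result.** State the threshold rule and list the value for each well. This lets a later reader see that the two groups faced comparable thresholds, and that any difference in menthol responders can be read in the usual way.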